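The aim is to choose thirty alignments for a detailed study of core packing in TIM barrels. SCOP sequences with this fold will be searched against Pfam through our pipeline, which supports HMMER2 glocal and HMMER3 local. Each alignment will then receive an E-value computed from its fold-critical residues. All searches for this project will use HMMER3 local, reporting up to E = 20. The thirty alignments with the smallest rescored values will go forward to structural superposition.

Selection will use a simple sort on the fold-critical E-value.

Extra preparation is needed when rescored SCOP hits to Pfam from HMMER2 glocal and HMMER3 local are compared or combined. Wrong-superfamily hits look more significant in HMMER3, so a common threshold treats the two programs unequally, and each needs a cutoff set on sequences of known superfamily. In this project every alignment comes from HMMER3, and the values serve only to put those alignments in order. A calibrated cutoff would leave that order unchanged, so no calibration run is scheduled.

The analysis has three steps.

1. We will search every barrel sequence against the same Pfam release with identical settings.
2. We will rescore each reported alignment on its structural core, keeping the query name, model name and alignment coordinates with the result.
3. We will sort the table from smallest to largest fold-critical E-value and send the first thirty rows for superposition.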